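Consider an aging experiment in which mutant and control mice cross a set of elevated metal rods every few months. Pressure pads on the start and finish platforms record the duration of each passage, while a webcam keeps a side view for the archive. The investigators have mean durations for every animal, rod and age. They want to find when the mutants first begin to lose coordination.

Suppose a fraction c of completed passages are crawled, with mean duration C, and the rest are walked, with mean duration W. The pads report

T = (1 − c)W + cC = W + c(C − W).

When C is close to W, crawling can become common while T barely moves. Falls never enter T at all. Onset can therefore pass unnoticed unless posture is observed directly.

Accordingly, classify each recording blind as a walk (belly clear, paws on top), crawl (dragging or clasping) or failure (fall, jump or rescue). For each mouse, calculate

walking success = walks/(walks + crawls + failures).

This falls with either kind of trouble. Groups can separate only where a rod is neither trivial nor impossible for both, which may mean intermediate rods or just the thinnest. At each age, therefore, compare success across several diameters, with mice as the units and correction for multiple comparisons. Then examine durations and slips by style.

The premise that C approximates W has limited support, and laboratories disagree. Estimate both on the same rod in your colony.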